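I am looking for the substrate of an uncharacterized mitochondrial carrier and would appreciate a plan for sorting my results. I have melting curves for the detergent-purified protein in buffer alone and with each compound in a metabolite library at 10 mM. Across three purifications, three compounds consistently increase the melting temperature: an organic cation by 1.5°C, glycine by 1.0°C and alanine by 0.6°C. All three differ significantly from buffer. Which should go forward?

The usual approach is to accept everything that reproducibly beats buffer, and its flaw is that some compounds stabilize carriers whatever those carriers transport. Glycine and alanine can do so by around 0.5–1°C at just 10 mM, which may be half the size of a true substrate's effect. Statistical significance cannot separate these explanations. Neither can the resemblance between the two amino acids or the silence of the remaining library.

Find out whether each response is particular to your protein.

1. Keep the initial screen as a shortlist. Express each result as ΔTm, the melting temperature with compound minus that without, and take the uncertainty from your separate purifications.
2. Assemble a panel of carriers whose substrates are unrelated to all three hits. The ADP/ATP, phosphate, oxoglutarate and dicarboxylate carriers would suit. This is where your effort counts most.
3. Run all three compounds, including the cation, on the target and panel at 10 and 50 mM. Keep buffer, detergent and lipid alike where possible. Do not treat a dose response as proof, since general stabilization can show one too.
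4. Subtract each protein's own baseline and compare shifts at equal concentrations. Favor compounds that move the target and leave the panel within error. Set aside those that move unrelated carriers comparably, but follow up any target shift far above the panel's. Avoid a fixed cutoff in degrees.
5. Take the remaining candidates into liposome transport assays, because a compound can bind without being carried. Use genetic or metabolomic evidence if the protein cannot be reconstituted.

Should nothing survive, say so and screen more broadly. If you cannot obtain a panel, report the amino acid shifts as possibly nonspecific and insufficient to identify a substrate. The rough size I quoted rests on few carriers and may differ in your detergent, so let your own panel set the background.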